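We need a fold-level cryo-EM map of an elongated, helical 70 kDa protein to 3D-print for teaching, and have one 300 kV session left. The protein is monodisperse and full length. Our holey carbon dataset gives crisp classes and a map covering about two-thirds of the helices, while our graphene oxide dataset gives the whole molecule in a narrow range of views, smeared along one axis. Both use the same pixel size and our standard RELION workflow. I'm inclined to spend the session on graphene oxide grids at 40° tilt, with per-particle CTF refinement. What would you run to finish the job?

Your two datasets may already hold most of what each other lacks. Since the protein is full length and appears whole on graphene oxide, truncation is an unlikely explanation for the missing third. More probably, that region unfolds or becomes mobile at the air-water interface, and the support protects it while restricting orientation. Such damage need not reach every molecule, so where would any survivors have gone in your processing? A standard workflow keeps the large, crisp classes. Rare whole particles could have been averaged into them or thrown away, and without a support they may lie in different orientations. That is only a possibility, but testing it costs just computing time, whereas tilting sacrifices scarce signal.

Before the session, I would reopen all the holey carbon picks, set aside the dominant classes that clearly lack the end, and repeat 2D classification on the rest with more classes, so that rare views can form their own averages. Select those showing both helical detail and the vulnerable third. If they fill gaps in the graphene oxide views, refine the two intact sets together, tightening the selection if that third weakens.

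Let the result decide the session. Too few complementary particles would call for more untilted collection in open holes. Finding none would call for a short trial at moderate tilt before collecting more.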